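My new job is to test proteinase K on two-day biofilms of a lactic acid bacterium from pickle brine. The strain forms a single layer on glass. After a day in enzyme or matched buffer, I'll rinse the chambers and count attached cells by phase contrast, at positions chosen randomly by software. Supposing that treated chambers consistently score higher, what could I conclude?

I can't be favouring crowded fields, since the software picks them. A signal that climbs after digestion does make me ask whether the material has merely become easier to detect. Crystal violet staining can rise after protease or periodate, possibly because a loosened film absorbs more dye while DNA keeps it attached. DNase can then be the reagent that lowers it, despite salty medium.

But that false gain needs a dye, and I'm using none. In a single layer, each cell counts once whether tightly packed or spread out.

So I'll compare counts across independent cultures and take the result at face value: protease treatment leaves more cells attached after rinsing, whether through growth or better retention.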